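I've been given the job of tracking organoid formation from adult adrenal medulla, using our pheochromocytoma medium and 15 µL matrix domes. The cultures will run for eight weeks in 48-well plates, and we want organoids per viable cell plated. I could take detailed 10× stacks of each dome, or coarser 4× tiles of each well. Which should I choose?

The detailed option samples by position. If what I'm counting moves, it can vanish from my data while remaining in the sample. Worm biochemists see this when a protein shifts into a discarded debris pellet and seems to have become scarcer.

My unseen fraction would be the floor around the dome, so I could call a productive well empty. Adult pheochromocytoma organoids can emerge there from about day 14, while cells inside contract into a separate, organoid-like cluster. Normal medulla may differ, but dome images couldn't tell me.

I'll take the 4× tiles at plating and weekly, covering floor and dome depth, and add close-ups where structures appear. I'll tally dense clusters separately, check spent medium for organoids, and harvest the medium and floor before the dome.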